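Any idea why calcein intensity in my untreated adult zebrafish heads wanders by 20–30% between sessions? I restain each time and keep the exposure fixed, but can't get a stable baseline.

My first suspect is the restaining, because calcein brightness depends on uptake and washout as well as on the bone itself. Swings of 20 to 30% are plausible in healthy fish, even at fixed exposure.

To find the source, image a fluorescent reference slide at every session, then image one stained fish three times, remounting between shots. If remounting reproduces the spread, the problem is positioning. If the slide varies along with the fish, it is the microscope. If both are steady, look at the staining and the skin.

- Staining is easiest to stabilize with frozen, dark aliquots from one batch. Calcein acidifies water and its fluorescence depends on pH, so adjust each bath to about 7.2. Keep the water recipe, temperature and volume per fish constant. A reasonable start is 0.2% for 10 minutes, followed by three 10 minute rinses and a fixed delay before imaging.
- Positioning matters because a small tilt changes how much bone, skin and pigment lie in the light path. Use an agarose cradle and constant water depth, and measure the same flat region, such as the opercle, with local background subtracted.
- Illumination can drift with lamp age and warmup. Allow an arc lamp 30 minutes, lock the zoom, aperture and gain, avoid saturation, and correct against the slide.
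- Breeding tubercles can contribute if your region includes the lower jaw. In both sexes, these skin spikes have dead, keratinized caps that take up calcein. A cluster can shed its caps within a day, often after spawning, and take one to two weeks to stain again. Their share of the signal is uncertain, so remeasure your images, excluding every area where bright surface points appear in any session, plus a margin for glow.
- Carryover is likelier if the same fish trend brighter over time, since bound calcein persists for weeks. Take an image before each restain to see how much remains.

If variation persists, stain and image controls alongside every experimental group and express results relative to that session's control mean. For bone growth, I would switch to alizarin red followed by calcein two to four weeks later and measure the distance between labels, which depends much less on brightness. For mineral density, use calibrated micro-CT, since calcein mainly reports accessible mineralizing surface.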